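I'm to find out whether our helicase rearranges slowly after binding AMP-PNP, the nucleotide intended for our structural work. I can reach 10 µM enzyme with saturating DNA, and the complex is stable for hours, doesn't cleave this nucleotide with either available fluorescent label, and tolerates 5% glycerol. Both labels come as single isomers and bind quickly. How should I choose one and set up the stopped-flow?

I'll be looking for a small change in the summed light of everything in the cell, so a simultaneous change in the other direction could wipe it out. With labeled ATP, that can happen when weakly held diphosphate departs after cleavage and loses its brightness. The choice of label would then hinge on having a diphosphate Kd well below 10 µM.

But that loss needs a product, and my mixture makes none. Diphosphate affinity has no bearing on these traces, so I can choose on signal quality.

I'll take the label with the larger enhancement on binding, hold it at 0.5 µM, and vary enzyme from 2.5 to 10 µM. Then I'll fit the traces and see whether there is a slow phase whose rate levels off with concentration.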